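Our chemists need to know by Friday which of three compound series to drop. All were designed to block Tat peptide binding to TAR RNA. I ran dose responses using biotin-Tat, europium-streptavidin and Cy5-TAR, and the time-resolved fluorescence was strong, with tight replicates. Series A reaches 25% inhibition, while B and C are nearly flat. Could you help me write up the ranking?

Hold the ranking, because streptavidin detection can produce bright, mostly nonspecific Tat-TAR signal that good inhibitors barely reduce. First substitute bulge-deleted RNA and, separately, arginine-substituted peptide. Both should push the 665/615 nm ratio toward background. Tenfold excess unlabeled Tat should remove most of the signal, while unlabeled mutant should not. Behavior may vary with conditions, so keep your data if these checks pass. Otherwise, switch to FLAG-Tat, europium anti-FLAG and a short Cy5 hairpin, accept the weaker signal, repeat the checks and remeasure all three series.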